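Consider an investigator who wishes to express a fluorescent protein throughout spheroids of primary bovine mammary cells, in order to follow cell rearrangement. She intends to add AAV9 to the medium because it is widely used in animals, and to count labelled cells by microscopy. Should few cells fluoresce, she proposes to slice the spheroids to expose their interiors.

Serotypes should be compared before any slicing, because an unsuitable vector fails even on exposed cells. In human stem-cell-derived kidney cultures, AAV6 labels broadly and AAV9 scarcely at all, in monolayers as well as intact organoids. Whether mammary cells share that preference has to be checked. Give a few spheroids each serotype with the same GFP cassette and dose, keep untransduced controls, and count labelled cells in sections at 72 hours and about a week. The investigator should switch to AAV6 if it clearly labels more cells without harming them.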